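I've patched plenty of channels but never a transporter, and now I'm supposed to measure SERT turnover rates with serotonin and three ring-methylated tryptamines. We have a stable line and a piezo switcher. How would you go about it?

I'd use paired-pulse recovery in whole-cell, which gives turnover without counting transporters.

- Hold at −60 mV with NaCl saline outside and a high-potassium, low-sodium internal (pH 7.2), since potassium supports the return step. Expect only picoamps to tens of picoamps, so average sweeps.
- Use external pH 5.5 (10 mM MES) throughout. Lipophilic amines enter cells uncharged, then leak back and rebind, mimicking slow cycling.
- Find each compound's lowest nearly saturating concentration. About 10 µM works for serotonin.
- Apply substrate for about 500 ms, wash for 0.05 to 10 seconds, then test with serotonin.
- Fit recovery of the transient peak against wash time. The rate approximates turnover, roughly 1 to 3 per second for serotonin at room temperature.

Confirm specificity with paroxetine last. Steady current is largely uncoupled, so its amplitude won't give turnover, although its decay is a useful fallback if peaks are tiny. If a compound looks slower than serotonin, compare their decays on switching directly into 100 µM cocaine: slowness that disappears indicates rebinding. Acid and blocker may not work everywhere, so check that serotonin's Km shifts little, and vary pulse length to detect remaining accumulation.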